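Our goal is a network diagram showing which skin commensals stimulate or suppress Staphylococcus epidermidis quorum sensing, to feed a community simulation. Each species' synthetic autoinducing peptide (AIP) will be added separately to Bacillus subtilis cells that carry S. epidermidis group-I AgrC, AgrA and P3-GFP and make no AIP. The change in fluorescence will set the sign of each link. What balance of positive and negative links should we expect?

Most people would take each sign from A − B, where A is fluorescence with the candidate and B is induced background. Expect that network to have almost no negative links and possibly some false positive ones.

The reason is that A − B measures stimulation from rest, whereas native cells make AIP that a neighbor's peptide can oppose. In this receiver, most inhibitors give A close to B, and some give A above B. The simulation would inherit missing or reversed links.

Suppression therefore requires two more readings: C, with cognate AIP, and M, with cognate AIP plus candidate. The cognate response is C − B and the amount lost is C − M, so:

Fractional inhibition = (C − M)/(C − B).

First measure the window, C/B, alongside uninduced cells, since a small denominator magnifies noise. Then use 1 µM candidate and 200 nM S. epidermidis AIP-I in TSB with 0.01% xylose, reading at 24 hours.

Draw a negative link wherever inhibition is clear, even if A exceeds B. Confirm positive and influential links in an S. epidermidis reporter before running the simulation.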